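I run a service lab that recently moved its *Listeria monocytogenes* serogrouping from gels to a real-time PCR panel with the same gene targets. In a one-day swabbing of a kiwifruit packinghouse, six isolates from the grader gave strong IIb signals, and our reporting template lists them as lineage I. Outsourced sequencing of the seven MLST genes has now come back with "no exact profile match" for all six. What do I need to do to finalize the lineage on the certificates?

Most people would rerun the panel or confirm it on a gel. Both would return IIb, because both detect ORF2819, and that gene is present in some lineage III strains as well as in lineage I. Packinghouses can hold a substantial share of lineage III, so unfamiliar profiles from a grader should be assigned by sequence.

Check the read quality, then look for each isolate's closest known profile. A single-allele difference from a member of an established clonal complex normally lets you use that complex's lineage. Otherwise, link the seven gene sequences into one, align it with references spanning lineages I to IV, and draw a neighbor-joining tree. Certify the lineage it firmly groups with, whatever the panel suggested. Order a genome if the grouping is shaky or the genes point different ways.

Any interim certificate should state "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)." On the final version, report the panel result on its own line without naming a serotype. Lineage I remains quite possible, since how often IIb misleads has not been well measured.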